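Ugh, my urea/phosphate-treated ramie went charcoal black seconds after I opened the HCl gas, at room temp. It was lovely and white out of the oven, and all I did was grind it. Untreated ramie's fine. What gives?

Most likely the cure was unfinished. Fibre looks dry and white long before its urea has decomposed, and in that state it can blacken almost instantly in HCl gas. Urea or its breakdown products seem responsible, though the mechanism is unknown. Untreated ramie has neither.

The black material won't recover. Cure the next batch in a ventilated oven until its mass nearly levels off, slightly above the initial dry solids minus the urea. That takes roughly two to three days at 105 °C, and slight surface browning is fine. Let it regain about 6% moisture for hydrolysis, spread it thinly and admit the gas slowly.

Before committing much fibre, run about 0.3 g of each of these separately:

- Try fully cured, unwashed ramie first. If it darkens only slightly, you have your route. If it blackens, cure longer or wash.
- Wash some cured ramie until the conductivity levels off, then air-dry. This should remove the residues while leaving the bound phosphate in place.
- Put untreated ramie through the same grinder, if your control wasn't ground. Darkening would point to contamination, which is much less likely and avoided by cutting with clean scissors.

Should even the washed fibre blacken, reverse the order. Hydrolyse plain ramie, rinse out the acid, then phosphorylate and disperse it.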